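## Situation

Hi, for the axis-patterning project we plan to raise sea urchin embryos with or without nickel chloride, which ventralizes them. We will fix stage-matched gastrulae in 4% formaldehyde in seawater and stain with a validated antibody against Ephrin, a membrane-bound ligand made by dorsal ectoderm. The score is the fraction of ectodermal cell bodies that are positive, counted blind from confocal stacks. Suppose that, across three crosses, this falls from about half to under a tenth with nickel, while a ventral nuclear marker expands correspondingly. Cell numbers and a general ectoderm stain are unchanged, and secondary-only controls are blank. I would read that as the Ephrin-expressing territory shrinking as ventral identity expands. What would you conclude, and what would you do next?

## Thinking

Could the positive fraction fall that far if the Ephrin territory had stayed the same size? Delayed embryos might not yet have switched Ephrin on, but you are comparing stage-matched gastrulae, and delay would not readily explain the enlarged ventral domain. Dorsal cells might have died, or extra ventral cells might have diluted them, but unchanged cell numbers and general ectoderm staining argue against both.

Then there is the measurement itself. A membrane ligand can sit on cell processes, so a stained area could shrink simply because those processes retract. You are counting cell bodies, though, which also makes the score fairly insensitive to the altered shape of ventralized embryos. Assigning membrane signal to the wrong neighbour could shift a boundary by a cell or so, but hardly from half the ectoderm to under a tenth. Blind counting across three crosses makes scorer bias or an odd batch unlikely.

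The closest alternative is that dorsal cells remain dorsal but lose detectable Ephrin, because nickel interferes with staining or promotes removal of the protein. Blank secondary controls would not exclude that. However, it predicts an unchanged ventral domain beside a large region carrying neither marker. You instead have an independent nuclear marker gaining about as much ground as Ephrin loses. To rescue the alternative, I would need a second effect of just the right size, when nickel's established ventralizing action already explains both. Transcript staining could show at what level Ephrin is regulated, but your claim about its territory does not depend on that.

So I would accept your reading with considerable confidence: the Ephrin-expressing territory contracts as ventral identity expands. That places Ephrin expression downstream of axis patterning, without implying that nickel acts on it directly. I would run the experiment as designed, with no added controls, and on that result write it up and move on to what Ephrin does in the dorsal ectoderm.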